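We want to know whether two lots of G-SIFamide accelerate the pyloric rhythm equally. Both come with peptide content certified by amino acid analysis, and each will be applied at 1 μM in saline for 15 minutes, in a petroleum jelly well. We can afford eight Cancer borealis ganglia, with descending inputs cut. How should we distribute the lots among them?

Unequal salt and water in the powders is the usual concern, but the certified contents let you match concentrations. The natural design tests both lots on every ganglion, which assumes that a stimulus keeps its force as exposure accumulates. That can fail: female fruit flies whose egg development is halted by cold, short days eventually resume making yolk without being warmed.

In your circuit, lasting desensitization of the gastric mill response follows 1 μM peptide in hemolymph or 10 μM in saline. Your applications are all 1 μM in saline, a treatment that leaves no detectable desensitization.

Use the ordinary paired design, then. Rest each ganglion for 30 minutes after cutting the inputs, give four ganglia one lot first and four the other, and superfuse saline for 60–90 minutes between applications. Compare the increases in pyloric frequency within each ganglion.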